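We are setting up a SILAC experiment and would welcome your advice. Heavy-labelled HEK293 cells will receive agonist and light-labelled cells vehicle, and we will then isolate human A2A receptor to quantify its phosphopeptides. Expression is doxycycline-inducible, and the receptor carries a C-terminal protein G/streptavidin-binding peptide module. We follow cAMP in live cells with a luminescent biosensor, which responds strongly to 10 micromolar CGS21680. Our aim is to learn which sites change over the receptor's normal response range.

Before you spend money on labelled medium, move the module to the receptor's other end. Inducible expression and a different readout still leave about 20 kDa attached on the side where Gs binds. On A2A, that placement can shift the cAMP curve to the right by more than tenfold. Your saturating dose can still give a bright signal, and antagonist affinity would look normal too.

1. Build an N-terminal fusion running from two protein G domains through a TEV site and streptavidin-binding peptide into the intact receptor. Its lack of a signal peptide is no obstacle.
2. Make about three clones, plus untagged controls. Adjust doxycycline until antagonist binding shows similar receptor numbers, since excess receptor can compensate for inefficient coupling.
3. Record complete CGS21680 titrations, making sure that the biosensor itself is not saturated.
4. Start labelling once the tagged-to-untagged EC50 ratio is close to one, relative to differences among clones, and the maximal responses agree.

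Also measure surface expression, because immature intracellular receptor will contribute peptides. Verify key sites on untagged receptor, as normal cAMP signalling does not guarantee normal phosphorylation.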